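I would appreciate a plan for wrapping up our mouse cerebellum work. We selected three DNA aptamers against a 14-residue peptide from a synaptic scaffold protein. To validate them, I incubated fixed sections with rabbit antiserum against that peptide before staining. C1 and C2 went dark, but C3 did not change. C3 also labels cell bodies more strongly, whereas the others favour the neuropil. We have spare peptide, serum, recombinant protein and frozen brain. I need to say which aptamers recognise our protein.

Most people would raise the serum concentration and then reject C3 if it still stained. That could discard a good aptamer. A linear epitope may occupy only seven or eight residues, so your peptide could carry two. The rabbit may have ignored one, whereas aptamer selection does not depend on immunogenicity. Extra serum cannot provide antibodies that were never made.

Your most informative experiment asks whether C3 and the antibodies can occupy the peptide together.

1. Coat protein A beads with antibodies from the very serum used for blocking, and wash them.
2. Incubate half with 3 µM peptide for an hour and half with buffer. Wash three times to remove free peptide.
3. Offer each preparation 1 µM C3 for an hour. Run C1 separately as the negative control.
4. After three more washes, elute with 0.15 M NaOH and neutralise with equimolar HCl.
5. Measure replicates by real-time PCR against a standard curve. Calculate enrichment as copies with peptide divided by copies without.

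Clear enrichment of C3, with C1 near background, supports separate epitopes. There is no established cutoff. Beads carrying pre-immune antibodies will reveal peptide that merely sticks.

Then establish what produces the cerebellar signal. Pre-incubate 250 nM C3 with 12.5 µM recombinant protein and apply the whole mixture. Staining should drop, while that of an aptamer against an unrelated protein should hold, which controls for general DNA binding. Also use C3 for a pull-down from brain homogenate and blot for your protein.

The cell body labelling decides nothing, since fixation and compartment affect epitope exposure. See whether heat-induced antigen retrieval brings the patterns together.

If the beads, competition and blot agree, retain C3 alongside the other two. If they fail with sound controls, another target becomes likelier. The evidence behind this approach is narrow, and it neither maps the site nor excludes additional targets, so knockout cerebellum remains the stronger check.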